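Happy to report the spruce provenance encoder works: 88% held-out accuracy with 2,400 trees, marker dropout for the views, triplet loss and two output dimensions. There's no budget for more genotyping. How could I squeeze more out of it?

My first change would be to add allele flipping to the views. Dropout alone tends to generalise less well, even at high rates, probably because the remaining calls still fingerprint each tree. For each copy, draw a rate uniformly from zero to a maximum and shift that share of genotypes by one allele (0 or 2 to 1, and 1 either way with equal chance). Then apply dropout, also drawn afresh, say from 10 to 70%. The gain is less certain with structure as weak as spruce's, so compare flipping maxima of 0, 50 and 99%.

Next, change the loss. Triplets use one negative at a time and many soon stop contributing, so try an N-pair or InfoNCE loss with batches of about 256. With cosine similarity, use three outputs normalised to a sphere and a temperature of 0.1 to 0.5. You can still draw that as a flat map. If assignment matters more than the picture, try 16 dimensions, which may be the biggest gain of all.

Since you have provenance labels, also try trees from the same provenance as positives. Finish by letting five seeds vote on assignments.

Test each change on the same five folds, keeping families together and your test set untouched. With around 500 test trees, 88% is uncertain by about three points either way, so small gains can be luck.

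Before investing much, look at which trees are wrong and run linear discriminant analysis on 30 to 50 PCs. If both methods confuse the same neighbouring provenances, you may be near the limit set by gene flow, and merging those or predicting coordinates will serve you better. Trees confidently placed far from home deserve a records check.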